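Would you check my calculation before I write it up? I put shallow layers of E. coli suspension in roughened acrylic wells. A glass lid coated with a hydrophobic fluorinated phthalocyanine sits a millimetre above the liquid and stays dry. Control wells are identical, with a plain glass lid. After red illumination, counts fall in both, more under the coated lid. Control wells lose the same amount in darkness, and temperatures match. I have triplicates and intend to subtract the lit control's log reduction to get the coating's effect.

Your subtraction is appropriate. An uncoated control becomes misleading when the coating replaces the surface that bacteria touch. A fluorinated layer can then nearly eliminate adhesion to rough polymer, so the control overstates the background. Your coating stays dry above the liquid. Cells meet the same bare acrylic in every well, and the loss to that acrylic belongs in both groups.

For each well, calculate L = log10(initial count / final count). Then take mean L under the coated lid minus mean L under the plain lid. Working in logs treats loss to the walls and photosensitized killing as independent. For independent triplicates, the standard error of that difference is √(s₁²/3 + s₂²/3), where s₁ and s₂ are the standard deviations of L in the two groups.

The agreement between your lit and dark controls indicates that the lamp itself contributes little, so shading by the dye should not distort the comparison. Report both raw reductions and their difference with a confidence interval, along with the air gap, liquid depth and light dose.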